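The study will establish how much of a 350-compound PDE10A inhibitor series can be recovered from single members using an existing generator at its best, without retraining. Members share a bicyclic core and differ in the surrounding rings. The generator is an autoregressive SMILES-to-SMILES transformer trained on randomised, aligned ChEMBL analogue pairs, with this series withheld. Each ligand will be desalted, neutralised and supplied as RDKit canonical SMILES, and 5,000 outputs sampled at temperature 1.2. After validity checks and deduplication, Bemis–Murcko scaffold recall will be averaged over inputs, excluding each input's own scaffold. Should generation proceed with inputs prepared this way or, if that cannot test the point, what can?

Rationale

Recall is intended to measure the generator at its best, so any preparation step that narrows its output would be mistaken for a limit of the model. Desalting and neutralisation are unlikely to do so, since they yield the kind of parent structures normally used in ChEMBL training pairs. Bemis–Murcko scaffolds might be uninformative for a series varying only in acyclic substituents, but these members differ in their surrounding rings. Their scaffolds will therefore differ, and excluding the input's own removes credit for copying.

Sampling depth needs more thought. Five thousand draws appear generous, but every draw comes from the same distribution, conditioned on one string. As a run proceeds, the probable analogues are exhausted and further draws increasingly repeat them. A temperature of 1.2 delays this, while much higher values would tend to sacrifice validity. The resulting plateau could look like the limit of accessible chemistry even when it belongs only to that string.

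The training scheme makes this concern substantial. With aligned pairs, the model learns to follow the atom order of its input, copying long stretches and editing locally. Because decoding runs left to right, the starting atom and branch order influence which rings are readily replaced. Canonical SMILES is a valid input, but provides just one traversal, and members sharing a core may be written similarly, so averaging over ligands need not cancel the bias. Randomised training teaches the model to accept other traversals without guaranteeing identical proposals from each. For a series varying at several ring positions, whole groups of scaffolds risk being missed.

The remaining question is where the edits ought to fall. Recovering another member requires keeping the bicyclic core and changing the rings around it. A decoder trained on pairs aligned from a common starting atom probably learns to reproduce the opening of its input and diverge later. A string beginning in an outer ring would then preserve the wrong fragment, and scattering starting atoms over the molecule would repeat that problem for much of the budget. The shared core should come first.

Inputs will therefore be rewritten before generation. The core will be matched in each ligand, non-canonical SMILES enumerated, and one kept whose output order starts in the core and finishes it as early as possible. Where decoding can be controlled, those opening tokens will also be forced, stopping before they fix a substituent or close a position that varies. Neither step needs retraining, and 5,000 samples at temperature 1.2 can stand. This argument suggests the direction of the effect without establishing its size, so core retention and recall will first be compared with canonical inputs on a dozen ligands.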